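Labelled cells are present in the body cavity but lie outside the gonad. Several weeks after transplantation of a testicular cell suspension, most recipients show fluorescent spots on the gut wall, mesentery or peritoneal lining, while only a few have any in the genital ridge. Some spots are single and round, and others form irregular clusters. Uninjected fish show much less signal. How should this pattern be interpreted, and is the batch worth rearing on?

Delivery worked, but colonisation was poor. Some stray signal is normal, because the dye also labels somatic cells. Single round spots may be stranded donor cells, while irregular clusters are probably aggregates or macrophages containing dye. Neither counts as colonisation.

The batch is worth rearing if a few founders would be enough:

1. Dissect about 20 fish and score only cells within the gonad, ideally confirming with vasa staining.
2. Multiply that rate by the number remaining, expecting only some of those to produce donor gametes.
3. If that is too few, repeat with a filtered suspension from immature testis, enriched for spermatogonia. Try two or three recipient stages, since younger often helps but larvae can be too young. In Senegalese sole, for example, aim for the onset of metamorphosis.

Cells still outside the ridge are unlikely to enter now. Keep fin clips from donors so that you can genotype milt or offspring later.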